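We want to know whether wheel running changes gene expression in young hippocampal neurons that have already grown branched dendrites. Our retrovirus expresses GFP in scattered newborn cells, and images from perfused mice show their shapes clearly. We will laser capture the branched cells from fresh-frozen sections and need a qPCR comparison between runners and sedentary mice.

Label with a multipass transmembrane fusion, such as ChR2-YFP or eNpHR3.0-YFP. This choice follows from how each sample arises.

The comparison depends on selecting branched cells, which requires fluorescence in dendrites at capture. Perfusion fixes GFP in place. In unfixed tissue, freezing and thawing damage membranes, and GFP vanishes during air-drying, apparently by leaking out. Farnesylation does not save it, and nuclear labels reveal no branches. A fluorophore joined directly to a multipass protein, without 2A or IRES, stays put.

Because overlapping dendrites merge, label about 10% of cells. Air-dry 10–12 µm sections for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute. Promptly capture 100–300 somata per mouse, lyse within an hour and amplify before qPCR.

Retention evidence is qualitative, so rehearse this unfixed. Give both groups the same construct, since these functional proteins might affect transcripts.

If shape becomes unnecessary, soluble EGFP or tdTomato may suffice for somata. Before switching, try embedding fresh and keeping sections frozen until rapid dehydration.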